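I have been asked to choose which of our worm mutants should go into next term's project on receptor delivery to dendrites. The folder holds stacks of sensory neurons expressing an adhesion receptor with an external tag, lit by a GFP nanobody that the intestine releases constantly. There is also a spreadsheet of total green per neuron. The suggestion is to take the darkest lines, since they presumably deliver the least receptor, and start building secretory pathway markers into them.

Before ranking anything, I need to know what that green represents. Label is always available and rides inward with the receptor, so I am seeing a history of surface exposure. I cannot count on lysosomes to erase it. If stored label supplies most of the light, an uptake mutant will be dark, and we could spend a term studying delivery in a line that delivers normally.

I will start with wild type, summing punctate and diffuse signal separately. RAB-7 overlap, little AP-2 overlap and poor bleach recovery of directly tagged receptor would persuade me that the spots are internal.

Then the spreadsheet needs puncta per micron. If the internal pool dominates, lines that lose both spots and brightness become endocytosis suspects. An AP-2 mutant will be my reference, since the precedent I know is just DMA-1 in PVD.

I also want a cytoplasmic red tag to reveal low expression or trapping in the soma, plus confirmation that each line still secretes nanobody. Lines whose endogenously tagged receptor stalls before reaching the dendrite go on the shortlist.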